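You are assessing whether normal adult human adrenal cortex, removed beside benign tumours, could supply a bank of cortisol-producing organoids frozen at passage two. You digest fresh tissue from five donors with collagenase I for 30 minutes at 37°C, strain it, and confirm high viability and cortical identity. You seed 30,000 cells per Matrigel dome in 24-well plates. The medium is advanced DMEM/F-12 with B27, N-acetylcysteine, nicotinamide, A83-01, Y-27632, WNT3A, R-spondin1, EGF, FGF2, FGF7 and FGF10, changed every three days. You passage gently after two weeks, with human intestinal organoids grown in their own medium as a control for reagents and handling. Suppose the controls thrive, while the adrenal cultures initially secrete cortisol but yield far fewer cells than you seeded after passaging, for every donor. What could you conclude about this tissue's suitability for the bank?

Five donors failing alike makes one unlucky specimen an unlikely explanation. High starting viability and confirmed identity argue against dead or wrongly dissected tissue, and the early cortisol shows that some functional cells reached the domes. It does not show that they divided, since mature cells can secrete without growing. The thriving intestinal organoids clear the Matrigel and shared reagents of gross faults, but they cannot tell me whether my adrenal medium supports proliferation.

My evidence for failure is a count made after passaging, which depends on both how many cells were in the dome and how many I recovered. Could the dome itself be working against both? My counts cannot answer that, but it has been found experimentally with adult adrenal cortex that embedded cells tend to grow adherently and that most are then lost at passage. Left floating without matrix, in a medium like mine, they assemble into organoids and can expand until roughly the third passage. That knowledge is narrow and the reason is not established, but it gives me more cause to suspect the gel than the growth factors, and a passage-two bank would fall within the useful period.

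I therefore cannot call the tissue unsuitable, and I will retry it in suspension with the medium unchanged. I will treat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, rinse twice with PBS, and add 30,000 fresh cells per well without Matrigel, keeping the aggregates when I feed. Floating organoids should appear within the first week. Counting sister wells just before and after passage will separate poor growth from poor recovery. If cell numbers rise through passage two and cortisol secretion persists, the tissue is a credible source for the bank.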